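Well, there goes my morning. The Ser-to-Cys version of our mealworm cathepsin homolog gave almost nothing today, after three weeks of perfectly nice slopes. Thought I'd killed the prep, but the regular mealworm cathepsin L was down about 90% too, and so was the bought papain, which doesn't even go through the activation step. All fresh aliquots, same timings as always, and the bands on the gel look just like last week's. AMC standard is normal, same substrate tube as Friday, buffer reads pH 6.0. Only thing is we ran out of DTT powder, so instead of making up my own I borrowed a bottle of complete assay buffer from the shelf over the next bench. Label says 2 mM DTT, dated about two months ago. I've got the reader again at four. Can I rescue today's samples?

Very probably, yes. The DTT in that two-month-old buffer has almost certainly oxidized, which explains why all three enzymes dropped together, papain included. Their catalytic cysteines need to be reduced, and mild oxidation is largely reversible.

Borrow some DTT powder or a frozen stock. For 1 M, dissolve 154 mg to a final 1 mL, then add it at 5 mM to your own freshly made buffer with 1 mM EDTA. Failing that, use 1 to 2 mM neutralized TCEP or 5 to 10 mM fresh cysteine, and recheck the pH.

Keep the samples on ice until about 3:30, then give portions 15 to 20 minutes with fresh reductant at room temperature before adding substrate. At four, first run papain in the borrowed buffer with and without fresh reductant. A few minutes of slopes should settle it. If your activation step also used that buffer, start activating fresh aliquots in time for the read, as these also cover you if recovery is incomplete.

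Wells that already contain substrate may revive with DTT, but use a new plate for numbers you intend to keep. Compare the cathepsin L rate with Friday's, and if it or the mutant is still low, repeat from fresh aliquots. When the new DTT arrives, freeze single-use stocks and add it on the day.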